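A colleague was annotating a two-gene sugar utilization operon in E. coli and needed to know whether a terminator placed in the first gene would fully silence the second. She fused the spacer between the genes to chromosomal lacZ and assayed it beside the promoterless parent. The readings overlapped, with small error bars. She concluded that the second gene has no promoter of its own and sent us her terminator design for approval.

The design rests on a negative that this assay has not established. The parent shows the background without the spacer, but inserting DNA can lower that background, for example by reducing read-through. A weak internal promoter could bring the reading back up to the parent's level, and it would keep transcribing the second gene downstream of her terminator. Small error bars give no protection against that bias.

Before building, she should locate the spacer's candidate −10 elements, ideally from mapped start sites. For each sigma-70 candidate facing lacZ, she should change the adenine at −11 to thymine, leaving everything else alone. If there are several, the construct with all of them disabled is her baseline. She should then assay intact, mutant and parent strains together and subtract the fully disabled mean from the intact mean.

A reproducible drop on mutation means she should expect residual expression and rethink the design. No drop means only that those elements showed no activity under these conditions. For now, the annotation should read "internal promoter unresolved."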